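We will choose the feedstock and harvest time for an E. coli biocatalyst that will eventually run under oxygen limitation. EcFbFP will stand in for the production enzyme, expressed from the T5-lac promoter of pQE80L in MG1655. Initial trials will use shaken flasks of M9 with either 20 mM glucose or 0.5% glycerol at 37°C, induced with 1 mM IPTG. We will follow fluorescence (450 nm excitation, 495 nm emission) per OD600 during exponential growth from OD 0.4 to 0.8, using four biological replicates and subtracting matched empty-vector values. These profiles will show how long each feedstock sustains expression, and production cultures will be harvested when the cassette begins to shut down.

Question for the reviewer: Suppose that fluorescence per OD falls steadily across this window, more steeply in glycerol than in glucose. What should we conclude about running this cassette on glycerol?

Fluorescence per OD reports how much fluorescent protein is present per unit of biomass, which is several steps removed from promoter activity. EcFbFP needs no oxygen to mature, making it a sensible choice for the eventual process, but it is fluorescent only when it holds an FMN supplied by the cell.

Some explanations for the decline are unlikely. Both media contain enough carbon to grow well beyond OD 0.8, and IPTG is not consumed. Catabolite repression would, if anything, penalize glucose. Faster dilution cannot readily explain the steeper fall either, since the window spans one doubling in both media and glycerol normally supports slower growth.

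The more serious difficulty is that changing the carbon source also changes the metabolism that supplies the chromophore. FMN is made from GTP and ribulose 5-phosphate, and the host's flavoproteins compete for it and for the FAD made from it. Glycerol alters precursor flow and adds demand for a flavin-dependent glycerol 3-phosphate dehydrogenase. Meanwhile, a fully induced T5 promoter on a multicopy plasmid may make apoprotein faster than the cell can fill it. If induced at the same density, the slower glycerol cultures will also have carried that load for longer. A growing share of the reporter could therefore be dark while synthesis continues undiminished.

The empty vector does not correct for this, because it has no overexpressed protein drawing on its flavin pool. Four replicates would reproduce the bias. A real fall in synthesis remains possible, as does misfolding, and I cannot say which dominates. I am confident, however, that these curves cannot distinguish them, and a shortage of flavin might be irrelevant to the production enzyme.

The authors should conclude only that fluorescent reporter per OD falls faster on glycerol. They should neither reject that feedstock nor set a harvest time on this basis. I would ask them to measure EcFbFP polypeptide across the same window by quantitative immunoblot of whole-cell samples, expressed per culture volume as well as per biomass. Continued accumulation in step with growth would show that the cassette is still running, whereas a plateau per volume would support a real end to net production.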